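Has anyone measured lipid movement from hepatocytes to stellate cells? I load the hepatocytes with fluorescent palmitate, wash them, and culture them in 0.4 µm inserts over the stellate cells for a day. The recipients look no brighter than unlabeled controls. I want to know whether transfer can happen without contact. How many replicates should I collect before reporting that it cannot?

Dark recipients can arise because nothing is released, nothing is taken up, or the carrier never reaches them. Your pores admit albumin and exosomes but may exclude bigger vesicles and lipid droplets. Replication cannot distinguish these possibilities.

Run unfiltered conditioned medium beside ratio-matched inserts. Let labeled, washed hepatocytes sit in dye-free medium for roughly 24 hours, then remove cells at 300 × g for five minutes and confirm their absence by microscopy. Keep any floating layer and use the medium fresh, at about 500 µL per well of a 24-well plate. Look for internal label by confocal imaging at 6 and 24 hours, using the final wash as a carryover control.

If this works, contact is unnecessary, whatever the inserts show. The disagreement would hint at large carriers, though that idea has little direct support. Check it by filtering part of the batch at 0.4 µm, with albumin-bound probe filtered separately to reveal adsorption. If neither format works, try direct co-culture before claiming that contact is required.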